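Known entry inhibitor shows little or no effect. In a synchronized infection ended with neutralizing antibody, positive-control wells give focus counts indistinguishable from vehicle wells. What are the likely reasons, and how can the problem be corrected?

The likeliest reason is that the inhibitor isn't present when its target step happens. Antibody only neutralizes virus that is still exposed. If drug and antibody are washed out together, virus held in endosomes by a reversible inhibitor is protected from the antibody and simply resumes entry. This is typical of ammonium chloride and other late-acting blockers. Keep the drug on through the stop and afterward, ideally until fixation in a single-cycle assay. Also pretreat cells for 30 to 60 minutes and include drug in the binding and warm-up media, since attachment inhibitors must be there before binding and others need time to act.

Next, the antibody stop may be failing, allowing surface virus to enter once the drug is removed. Wells given antibody before warming should have under about 5% of the unstopped count. If they have more, titrate the antibody on cell-bound virus and keep the binding step properly cold.

The warm-up may also be too long. An inhibitor that only slows entry looks inactive once vehicle wells have plateaued, so stop near the vehicle half-time. Stopping too early can instead leave too few foci to show a difference. Measure the half-time with your own virus, cells and antibody, sampling from a few minutes to a few hours, since antibody escape can be quick or can lag behind even genome release. Too much virus hides inhibition as well, because foci merge. Aim for 50 to 150 per well, in a range where halving the inoculum halves the count.

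Finally, the compound may be degraded, underdosed or wrong for this virus and cell pairing. Make a fresh stock and test a dose range around the published concentration, with a viability check. Some viruses bypass endosomal inhibitors by fusing at the surface in certain cells.

One plate will separate these. Compare vehicle, your current schedule and continuous fresh drug, each stopped at zero, the half-time and your usual time. High counts at zero implicate the stop, inhibition only with continuous drug points to scheduling or the old stock, and inhibition only at the half-time means you were stopping too late or too early. If nothing inhibits, switch to a control with another mechanism, such as a receptor-blocking antibody added before binding.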